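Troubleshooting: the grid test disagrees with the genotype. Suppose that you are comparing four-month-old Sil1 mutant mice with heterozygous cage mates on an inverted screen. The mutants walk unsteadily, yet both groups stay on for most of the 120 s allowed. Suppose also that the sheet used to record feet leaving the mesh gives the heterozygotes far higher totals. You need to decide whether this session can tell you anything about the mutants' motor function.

The fault lies in the scoring. Woozy mutants of this age hang nearly as long as controls, so fall time hides their impairment. They mostly keep their hind feet on the mesh and stop about three times per trial. Controls rarely stop, and they free their hind feet around twenty times as often. A sheet that penalizes this ranks the groups backward.

To correct it, give coded videos to an observer who does not know the genotypes, repeating the session on camera if necessary. Move every instance of hindpaws off with forepaws holding into a release column, outside the error total. Keep separate tallies for missed grasps and for lost grips that lead directly to a fall. Then count motionless spells and total their length. These average slightly under 3 s, so try a 1 s threshold on coded pilot clips before settling it. If hang times vary, express counts and immobile time per second of hanging.

Keep the session's latencies and cutoff counts, and present immobility and sex-pooled releases beside them. Treat more stillness as impairment and more releases as probably reflecting better function.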